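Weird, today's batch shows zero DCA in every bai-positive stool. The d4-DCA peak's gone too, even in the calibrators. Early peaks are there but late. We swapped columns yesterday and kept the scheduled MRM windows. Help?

DCA is most likely eluting after its scheduled MRM window closes. The early peaks are late on the new column, and DCA and d4-DCA would shift together. Losing the internal standard even in calibrators makes this a method problem, so treat today's zeros as missing data and keep the extracts cold.

Inject a high calibrator with scheduling off, monitoring just DCA and d4-DCA throughout the run. In negative mode, these are commonly 391.3 to 391.3 and 395.3 to 395.3. Extend the gradient and high-organic hold by several minutes, and make sure the divert valve isn't sending that stretch to waste. If both appear late, you have your answer. Use d4-DCA to identify the right peak, because CDCA has the same mass as DCA and elutes nearby.

Before resetting the windows, check why retention changed. A modest, stable shift can just be the new column, but confirm that its chemistry, dimensions and particle size match the old one, and equilibrate with 10 to 20 column volumes plus a few matrix injections. If the shift is large or wandering, or pressure is unexpectedly low, look for a leak at the new fittings, then purge the pumps and remake the mobile phases.

Once retention is steady over three injections, run the full standard mix and recenter every window, allowing about 30 to 60 seconds either side. LCA and other late peaks have probably been missed too. Confirm that the isomers still separate, then reinject the batch with calibrators and QCs. Reprocessing can't recover signal that was never acquired, but you shouldn't need to re-extract.

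If the unscheduled run shows nothing, inject fresh DCA and d4-DCA in solvent. Peaks there point to your calibrator or extract preparation. If those are missing too, infuse the standard to check the transitions, and refit the old column to see whether the peaks return.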